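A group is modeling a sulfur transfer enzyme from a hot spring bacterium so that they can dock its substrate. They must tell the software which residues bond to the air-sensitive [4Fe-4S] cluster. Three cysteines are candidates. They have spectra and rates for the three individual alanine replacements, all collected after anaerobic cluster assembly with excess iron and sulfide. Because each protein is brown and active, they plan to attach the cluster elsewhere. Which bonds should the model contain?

Every measurement was made after the proteins had been offered excess iron and sulfide, which can conceal a damaged binding site.

**1. Do these data justify moving the cluster?**

No. A three-cysteine site missing one ligand can regain nearly full absorbance and over half its activity. Moving the cluster could send the whole docking effort into the wrong pocket.

**2. What should be measured before choosing the bonds?**

Scan freshly purified proteins that have had matching air exposure, and calculate relative occupancy as (variant A410/A280)/(wild-type A410/A280). Include all pairwise doubles and the triple, which is the candidate cluster-free reference. Then reconstitute them alike, desalt, rescan, and compare linear rates at equal enzyme concentrations.

**3. What would justify bonding all three cysteines?**

Each single should show a deficit before reconstitution, and losses should deepen through the doubles to the triple while folding is preserved. EPR with iron and sulfide analysis should confirm the cluster type. How widely enzymes tolerate a missing ligand is uncertain, so the bonds remain provisional until these checks are done.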